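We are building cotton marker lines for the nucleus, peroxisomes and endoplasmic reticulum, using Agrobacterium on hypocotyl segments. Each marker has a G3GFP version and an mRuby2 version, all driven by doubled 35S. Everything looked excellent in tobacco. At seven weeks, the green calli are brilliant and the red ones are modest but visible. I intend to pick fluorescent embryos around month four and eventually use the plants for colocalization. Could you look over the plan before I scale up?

What stands out is your pair of proteins, neither of which you have seen in differentiated cotton. G3GFP can match sfGFP and Clover in callus, then turn pale in embryos while those two stay strong. mRuby2 tends to go from weak to barely detectable. You could lose your signal just when you need to pick embryos, and tobacco gives no warning of that.

1. Rebuild now with sfGFP or Clover for green and mCherry for red fusions. For screening alone, tdTomato is brighter and turns tissue pink in white light, but it is twice as large.
2. Keep your vector and promoter. Doubled 35S can work strongly in four-month somatic embryos.
3. Before scaling up any original construct, regenerate it beside its replacement with the same targeting signal. Include empty vector and several independent lines. This matters because the rankings are qualitative, limited to one cultivar and not cleared of insertion effects.
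4. Capture callus, embryos at matching stages and regenerated organs with unchanged settings for each color. Subtract the corresponding empty-vector background and divide the original's brightness by the replacement's. If that ratio declines across lines after differentiation, suspect the protein and retire it. If both versions dim, look into the promoter or tissue.
5. Run PCR and a western blot before discarding faint material as escapes or silenced lines. Score young leaves, since old ones can look dimmer in green despite holding more protein, possibly because of chlorophyll.
6. Genotype the progeny and verify that fluorescence follows the transgene.
7. For colocalization, infiltrate your green-tagged target into cotyledons of a validated mCherry marker line and isolate protoplasts two to three days later. Expect only a minority of cells to show both colors, but many more than if you had to deliver both constructs together.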